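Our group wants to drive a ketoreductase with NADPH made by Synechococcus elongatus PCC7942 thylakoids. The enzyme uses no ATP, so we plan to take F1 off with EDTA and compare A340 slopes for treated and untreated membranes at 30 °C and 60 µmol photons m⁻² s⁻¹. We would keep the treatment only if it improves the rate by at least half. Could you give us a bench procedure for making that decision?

An A340 slope reflects both how much light the membranes capture and how freely electrons flow, and your preparation can change both. Removing F1 speeds the flow, probably by letting protons out through Fo, but isolation and stripping also remove the phycobilisome antennae.

In Synechocystis PCC6803 at 50 µmol photons m⁻² s⁻¹, stripping alone yields about a third more NADPH, which would fail your test. Resupplying phycobilisomes then roughly doubles the rate. Your species and lighting may give a different gain, so start from that recipe and check it against FCCP.

1. Suspend thylakoids at 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate.
2. Incubate with 10 mM EDTA for one hour at 4 °C. Carry along a control without EDTA.
3. Sonicate on ice in six 30-second rounds at 50% duty.
4. Wash twice at 150,000 × g for an hour each, substituting 10 mM MgCl₂ for EDTA.
5. Restore the antennae, which is the step your decision hinges on. Give both samples purified phycobilisomes amounting to 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter.
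6. After 20 minutes in darkness at room temperature, pellet and discard the unbound material. Hold the membranes dark at 4 °C until needed.
7. Record A340 at 5 µg chlorophyll/mL with 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin. Avoid extra ferredoxin, which inhibits the Synechocystis system from 20 µM upward. Leave out the ketoreductase for this measurement.
8. Add 5 µM FCCP to some of the reconstituted control for an uncoupled benchmark. If the recipe transfers well, the stripped, reconstituted sample should come near it.

Apply your threshold to the two reconstituted samples without FCCP, and keep the treatment if the stripped one runs at least 1.5 times as fast.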